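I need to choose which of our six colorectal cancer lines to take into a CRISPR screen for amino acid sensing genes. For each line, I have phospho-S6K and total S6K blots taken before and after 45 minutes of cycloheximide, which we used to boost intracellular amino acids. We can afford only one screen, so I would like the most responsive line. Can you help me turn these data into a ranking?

Remeasure the lines with direct amino acid addition before ranking them. Your current winner might simply lose NPRL2 fastest. This GATOR1 subunit restrains mTORC1, and cycloheximide prevents its renewal. Its half-life is around 15 minutes when overexpressed with a tag, though the bias in your lines is unknown.

Deprive each line of amino acids for 50 minutes, refeed normal concentrations for 10, and keep glucose and dialyzed serum fixed. Rank by phospho-T389/total S6K relative to mock-fed starved controls. Reconsider the old blots only if a time course shows that NPRL2 persists throughout treatment.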